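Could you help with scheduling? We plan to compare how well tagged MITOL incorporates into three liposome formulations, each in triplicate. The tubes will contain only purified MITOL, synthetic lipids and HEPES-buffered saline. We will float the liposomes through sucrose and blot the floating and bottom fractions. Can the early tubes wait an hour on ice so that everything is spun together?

A wait before separation matters when something in the tube can keep redistributing what you mean to measure. Early samples then drift further than late ones.

MITOL invites that concern. In cell homogenates, a substantial share can turn up in the soluble fraction despite its four transmembrane segments, probably because the ATPase p97 continues extracting it. Hence the use of NMS-873 in lysis buffer alongside stepwise spins, although the inhibitor's individual benefit hasn't been shown.

However, enzymatic extraction requires an extractor and fuel. Your ingredient list includes no p97, no other cellular machinery and no ATP, so an inhibitor would have nothing to act on.

Keep your schedule. Make each replicate an independent reconstitution, hold the tubes on ice and spin them together. Load equal proportions of each fraction, and report floating MITOL as a share of the total.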